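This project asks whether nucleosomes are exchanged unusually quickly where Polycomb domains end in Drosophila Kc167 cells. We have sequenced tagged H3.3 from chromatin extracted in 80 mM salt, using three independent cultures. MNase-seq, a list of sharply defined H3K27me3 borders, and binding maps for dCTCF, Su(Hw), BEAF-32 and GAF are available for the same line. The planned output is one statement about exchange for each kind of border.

The natural first analysis is to average H3.3 over the borders and call any peak rapid exchange. That can reverse the answer. At dCTCF-bound borders, low-salt H3.3 peaks roughly 200–600 bp into the active side, where labeling of new histones indicates lower turnover than in adjacent chromatin.

We will therefore take the direction of turnover from metabolic labeling (CATCH-IT) in Kc167 cells. Borders will be oriented alike and grouped by the proteins bound within 1 kb, with each protein's non-border sites kept for comparison. For every group, we will compare labeling at the H3.3 summit with its flanks. GAF sites, where both signals rise, will be the positive control. Any dip must persist after accounting for MNase occupancy, since fewer nucleosomes can also yield less label.

If labeling is unavailable, we will report H3.3 enrichment without suggesting faster exchange, and note that existing labeling data favor locally slower turnover at dCTCF borders. That expectation rests on averages from one fly cell line, so we will assume no effect size and make no single-site claims.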